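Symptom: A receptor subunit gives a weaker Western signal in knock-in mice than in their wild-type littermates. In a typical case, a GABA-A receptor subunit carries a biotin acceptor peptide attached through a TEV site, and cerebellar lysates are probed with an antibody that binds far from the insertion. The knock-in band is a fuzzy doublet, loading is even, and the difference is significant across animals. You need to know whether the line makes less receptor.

Possible cause: Even small tags can smear bands and mimic reduced abundance, although how often is unknown. A distant epitope does not exclude this.

Remedy: Prepare lysates without SDS, heating or cysteine-alkylating inhibitors. Incubate each genotype with and without TEV until the treated receptor has lost its tag, then denature and blot all four conditions together. Wild-type signal should be unaffected. Using cleaved samples normalized to loading, divide mean knock-in signal by mean wild-type signal. A value near one indicates an artifact, while a low value suggests real loss.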